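Identical test conditions do not erase what living material has just been through.

In cultured rat visceral fat, the hormone angiotensin II lowers the mRNA for a fat-processing enzyme. If the donor has fasted, the response disappears although the medium is unchanged, probably because a signalling protein has become scarce.

Winter cereal leaves all pass through one freezing routine before their fluorescence is read. Those picked after weeks of natural frost predict plant survival better than newly hardened ones, possibly because frost prepares their photosynthetic membranes.

**Exercise**

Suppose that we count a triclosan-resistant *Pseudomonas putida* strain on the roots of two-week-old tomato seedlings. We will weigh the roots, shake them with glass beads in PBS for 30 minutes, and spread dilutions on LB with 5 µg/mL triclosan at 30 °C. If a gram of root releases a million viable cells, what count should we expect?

**Solution**

A nutrient-free interval comes directly before a challenge, so tolerance measured in well-fed cells may no longer hold. The shaking stands where the fast or the weather stood, and the plate is the standard test. The count might fall below a million, understating colonization, but no figure can be predicted.

The specific warning comes from *P. aeruginosa*, which survives 30 minutes in PBS but can then form far fewer colonies on LB-triclosan, for unknown reasons. Processing in LB, or selecting on Vogel–Bonner minimal agar, avoids that loss in cultures. For *P. putida* this is only a suspicion. Split three independent cultures between PBS and LB for 30 minutes, and plate each on plain LB and both selective agars. Adopt a combination whose selective-to-plain ratio is near one, and confirm that it suppresses bacteria from uninoculated roots.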